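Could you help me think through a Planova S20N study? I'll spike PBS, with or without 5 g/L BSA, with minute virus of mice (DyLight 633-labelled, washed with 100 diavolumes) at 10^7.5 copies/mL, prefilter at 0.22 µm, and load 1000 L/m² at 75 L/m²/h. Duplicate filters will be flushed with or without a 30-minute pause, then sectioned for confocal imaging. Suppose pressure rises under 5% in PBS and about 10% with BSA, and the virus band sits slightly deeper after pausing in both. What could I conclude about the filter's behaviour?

The first comparison is between labelled virus and the unlabelled virus it represents. Dye could increase stickiness or aggregation, and the 0.22 µm prefilter would not remove small clusters. That error would not necessarily cancel between feeds, because BSA can mask adsorptive sites. To affect pressure, however, the virus would have to obstruct an appreciable share of the pores. The load is about 3 × 10^13 genome-containing particles per square metre. At roughly 25 nm across, these would cover only about 2% of a flat surface, and they are actually distributed through a porous depth. Their mass concentration is roughly 0.3 ng/mL, some ten million times below that of BSA. Even allowing for empty capsids, substantial dye-driven fouling is unlikely, and the rise of under 5% in PBS already caps it in that feed.

The second comparison is between paused and unpaused filters. Both receive the same labelled stock, so labelling might shift absolute depth slightly but would hardly create a pause-dependent shift in both feeds. Free dye carried by BSA could mimic a virus signal, but 100 diavolumes should leave very little, and the shift also appears without BSA. With equal flush volumes and depth expressed as a fraction of wall thickness, the comparison is fair.

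The straightforward reading therefore stands. The filter fouls little over this run of about 13 hours, and the modest additional resistance with BSA is attributable to protein adsorption or trace aggregates. The deeper band is consistent with retained virus diffusing out of capture sites while flow is stopped, then being recaptured further into the wall when it resumes, with or without protein. This indicates limited migration within the membrane. It does not by itself show breakthrough or establish a log reduction value, which requires assaying the filtrate, with the post-pause flush collected separately.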